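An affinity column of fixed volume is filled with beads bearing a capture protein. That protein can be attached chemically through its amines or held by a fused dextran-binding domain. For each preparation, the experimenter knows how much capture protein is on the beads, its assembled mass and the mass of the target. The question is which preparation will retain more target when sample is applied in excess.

A bed of volume V with molar ligand density D contains VD ligands. If each binds n targets, it retains VDn. Since V is fixed, rank resins by Dn, calculating D from the whole assembled ligand's mass.

Orientation raises n, but the fusion may saturate the beads at low D. It wins only if its gain in n exceeds its loss in D. With a third of the density and 1.5 times the binding per ligand, it retains half as much as amine-coupled resin. These ratios vary with support and target, so confirm by overloading a column.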